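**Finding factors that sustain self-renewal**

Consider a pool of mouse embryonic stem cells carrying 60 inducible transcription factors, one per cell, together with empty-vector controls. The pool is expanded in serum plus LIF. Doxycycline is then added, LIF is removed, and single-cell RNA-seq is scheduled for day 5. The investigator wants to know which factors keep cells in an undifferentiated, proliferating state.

The five-day endpoint is appropriate. To judge any such endpoint, ask what happens to the desired cells during the wait. When a screen seeks differentiation drivers in the presence of LIF, strong responders change within a day and then dwindle through slower division and death, which calls for collection at about 24 hours.

Here, the desired cells are those that continue to self-renew after LIF is removed. They keep multiplying, so waiting does not select against them. The controls also need several days to differentiate enough to provide a clear contrast.

Harvest on day 5, assign cells to factors, and exclude the screened factors' own genes from scoring. Calculate a pluripotency score from the remaining markers, and compare each factor with empty vector using a Mann–Whitney test at adjusted P < 0.01. Require higher pluripotency expression and lower lineage expression than in controls, and report cell numbers. Confirm candidates individually by testing whether they support undifferentiated colonies without LIF.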